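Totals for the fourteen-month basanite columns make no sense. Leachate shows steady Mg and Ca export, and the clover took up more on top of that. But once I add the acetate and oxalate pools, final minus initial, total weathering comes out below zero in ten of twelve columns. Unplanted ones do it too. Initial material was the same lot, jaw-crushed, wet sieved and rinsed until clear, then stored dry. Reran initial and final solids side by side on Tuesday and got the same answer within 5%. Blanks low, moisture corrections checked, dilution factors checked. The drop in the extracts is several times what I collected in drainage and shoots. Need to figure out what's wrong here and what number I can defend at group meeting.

Your baseline is probably the problem. Acetate and oxalate likely dissolve fresh crushed surfaces, olivine and glass, even after rinsing. Fourteen months of leaching leaves these less reactive, so final minus initial is new secondary material minus lost extractability. That can go negative and cancel real dissolution in your total. A drop exceeding your export fits, unless fines escaped unmeasured.

I'd defend drainage plus shoot uptake, minus water and seed inputs, as a minimum for Ca and Mg release, since it omits roots and secondary products. Show initial and final extracts separately, leaving secondary formation unresolved. For the clover effect, compare planted with unplanted columns.

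To check, extract initial and final material three times in succession, measuring Si too. Excess Mg and Si from the initial rock implicates primary silicates, while Ca without Si in acetate suggests carbonate, which could also have supplied some export. Next time, try a baseline from columns leached until drainage chemistry steadies, though this is unproven and would miss early precipitates.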